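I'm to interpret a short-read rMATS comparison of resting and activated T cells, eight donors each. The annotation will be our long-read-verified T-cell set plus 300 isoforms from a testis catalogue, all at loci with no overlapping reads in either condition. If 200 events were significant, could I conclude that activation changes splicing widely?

Adding entries from another source raises the question of whether absent things could be scored as present. That probably happens when they share evidence with real things. Unexpressed isoforms of active genes give rMATS new templates, and its list gains both genuine and fictitious events. Strict P values don't remove all the fictitious ones, so both paths then have to be confirmed.

These additions, though, lie wholly in silent genes, where extra annotation should matter little. Their templates have no reads to borrow and no counts to change. The annotated events that can be tested come from verified T-cell transcripts.

So yes, I could draw that conclusion. I'll run the combined annotation once, apply our usual FDR and inclusion-difference thresholds, and report the events.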